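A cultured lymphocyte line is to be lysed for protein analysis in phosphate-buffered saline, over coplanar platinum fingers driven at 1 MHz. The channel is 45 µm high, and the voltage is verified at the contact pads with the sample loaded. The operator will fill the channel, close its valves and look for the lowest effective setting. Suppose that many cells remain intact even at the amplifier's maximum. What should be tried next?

An amplifier sagging under a conductive load is the obvious suspect, but the measurement at the pads rules that out. More significant is that the cells are free to rearrange themselves in an uneven field. When a treatment repels its targets from the places where it is strongest, the survivors may be sheltered rather than resistant.

Red cells behave this way in saline at this frequency. Negative dielectrophoresis parks them over the weak-field centres of the electrodes, where they withstand voltages that completely lyse a flowing sample. Lymphocytes may well do likewise, in which case a serviceable chip would be written off as too weak.

First look for survivors lined up along the middle of each finger. Then open the valves and pump at 1–2 mm/s, which should drag them across successive edges. Apply the top voltage, wait several transit times, and compare outlet with inlet, checking that cells are not collecting in between. Keep runs brief and the outlet well below 50 °C. If the outlet clears, descend in 1 V steps until intact cells return, and repeat at several speeds to obtain this line's own threshold curve.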